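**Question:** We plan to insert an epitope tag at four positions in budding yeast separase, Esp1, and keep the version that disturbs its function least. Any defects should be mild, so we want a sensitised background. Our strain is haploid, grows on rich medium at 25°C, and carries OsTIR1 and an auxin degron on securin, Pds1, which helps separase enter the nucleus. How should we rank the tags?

**Best answer:** Your ranking will depend on what is left after you switch a protein off. Such switches usually turn a function down, and the remainder can do enough work to make the cells quite unlike a null. Mammalian cells given the actin-branching inhibitor CK-666, for instance, keep plenty of branched actin in ordinary medium, possibly because serum counteracts the drug.

Your degron can leave 10–20% of securin. The peculiarity here is that securin both activates and restrains separase, and that remnant probably manages only the first job. The cells can therefore be sick from too much separase activity. Pick the best grower and you may be picking the tag that does the most damage. Deleting PDS1 won't help, since both weakened and overactive separase can make the deletion sicker.

Establish the direction before ranking anything. Give the untagged degron strain either centromeric wild-type ESP1 or empty vector, and spot serial dilutions with and without 500 µM indole-3-acetic acid at 25°C. Adjust the auxin until the vector control grows poorly but measurably. If extra ESP1 helps or does nothing, you can't use the following rule. If it hurts, tags that improve growth have lowered activity, and tags that worsen growth have raised it. Keep the one that most closely matches untagged Esp1.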